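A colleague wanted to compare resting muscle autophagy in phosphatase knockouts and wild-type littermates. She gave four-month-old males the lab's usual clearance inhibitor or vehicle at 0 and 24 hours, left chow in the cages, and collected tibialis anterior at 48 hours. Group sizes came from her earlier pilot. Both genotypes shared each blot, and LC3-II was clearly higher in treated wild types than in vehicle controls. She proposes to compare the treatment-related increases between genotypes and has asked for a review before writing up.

Look first at the fed wild types, treated against vehicle. Hers show clear accumulation, so the positive control has worked and her analysis can go ahead.

The usual inhibitor for this schedule, colchicine at 0.4 mg/kg/day, ordinarily gives that response and can resolve genotypes in fed mice. Because some labs get no increase, anyone using it should check their own colony. Trouble arises when that control is flat, since a real genotype difference may then be invisible. The remedy would be approved, monitored arms fasted during treatment, rather than a higher dose, given that 0.6 mg/kg can prove lethal. Fasted arms also serve questions about induced flux. Her control responded and her question concerns resting muscle, so fasting would burden the animals needlessly.

She should normalize LC3-II to the loading control, subtract each genotype's vehicle average from its treated average, and test the genotype-by-treatment interaction. Any difference deserves the customary support from electron microscopic vesicle counts and LC3 mRNA. She can report the outcome as a comparison of basal flux, as she intended.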